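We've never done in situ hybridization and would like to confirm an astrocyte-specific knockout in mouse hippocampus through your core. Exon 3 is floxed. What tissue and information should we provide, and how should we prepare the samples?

Please send brains from at least three knockouts and three Cre-negative floxed littermates, plus a spare control for optimization. Include the transcript accession, exon 3 boundaries, Cre driver, ages and any tamoxifen dates. The probe must target the deleted region, since the remaining transcript may persist. Under about 300 bases, that usually means BaseScope rather than RNAscope. We would pair it with an astrocyte marker such as Aldh1l1. If you have a germline null, send that too to set the background, since deleted cells can still show dots, especially if the probe overlaps retained exons.

Perfuse with PBS and fresh 4% PFA, postfix for 24 hours at 4°C, sink in RNase-free 30% sucrose and freeze in OCT. Store at −80°C and deliver on dry ice.

Blocks are easiest, but if you section, cut at 14 µm onto Superfrost Plus slides with both genotypes on each. Contact us before collecting, as custom probes take several weeks.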